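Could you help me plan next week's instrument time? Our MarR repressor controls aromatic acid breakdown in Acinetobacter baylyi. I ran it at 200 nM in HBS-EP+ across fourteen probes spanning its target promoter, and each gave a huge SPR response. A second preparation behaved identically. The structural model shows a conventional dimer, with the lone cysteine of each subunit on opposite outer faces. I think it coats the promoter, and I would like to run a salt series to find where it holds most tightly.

Postpone the salt series and test oxidation first. Those outward-facing cysteines could bond to other dimers, and your buffer contains nothing to keep them reduced. Linked dimers would put extra mass on every probe and could hide a real operator. Both preparations could have oxidized, so their agreement does not establish coating.

On the first day, pre-reduce an aliquot and repeat your screen with fresh 1 mM DTT in the running buffer and all dilutions. Hold the protein concentration and salt constant. If only a few probes still respond, oxidation was the likely mask.

Alongside that run, put reduced, untreated and peroxide-treated protein on a nonreducing SDS gel. Look for higher bands that disappear with reduction. This check matters because the explanation rests on a single repressor and may not fit yours.

If specificity emerges, stay in DTT, screen at 10, 100 and 1,000 nM with an unrelated control, then shorten and align the hits. If reduction changes nothing, go ahead with the salt series and check for aggregation and chip binding.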